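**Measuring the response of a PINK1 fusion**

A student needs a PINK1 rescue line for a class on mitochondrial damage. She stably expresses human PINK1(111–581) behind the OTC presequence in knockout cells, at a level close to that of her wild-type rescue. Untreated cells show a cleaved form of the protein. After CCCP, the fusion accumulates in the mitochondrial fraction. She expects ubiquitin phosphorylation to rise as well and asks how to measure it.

Proceed with the standard comparison of treated and untreated cells, and expect phospho-ubiquitin to rise. Accumulation can mislead when PINK1 is anchored directly in the outer membrane, where it may give no detectable phosphorylation despite reports of Parkin recruitment. The likely cause is that anchors bypass the TOM import complex. This fusion instead carries the OTC presequence, which delivers it through TOM and supports activation. It also begins at Ile111, preserving the predicted helix that packs against the C-terminal extension. No redesign is needed.

1. Plate the fusion line beside knockout cells expressing comparable levels of wild type and kinase-inactive D384A. These define the normal response and the background.

2. Treat each line with vehicle or 10 µM CCCP, using three hours as the first time point.

3. Prepare mitochondrial fractions in the presence of protease and phosphatase inhibitors.

4. Confirm depolarization by OPA1 cleavage. Check that vehicle samples again contain cleaved PINK1, which is evidence of import.

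5. Blot separately for total PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, keeping exposures within the linear range.

6. Divide each signal by the mitochondrial loading control in its lane. Divide that ratio by the same ratio for CCCP-treated wild type, so that the normal response equals one.

Both phosphorylation signals should be low with vehicle and should increase as the fusion accumulates, while D384A stays at background. The student can read that pattern at face value as activation by depolarization, and use the line for her class.

Experience with retargeted PINK1 is not uniform across laboratories, so confirm the response in the cells at hand. The phospho-ubiquitin blot in step 5 provides that check.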